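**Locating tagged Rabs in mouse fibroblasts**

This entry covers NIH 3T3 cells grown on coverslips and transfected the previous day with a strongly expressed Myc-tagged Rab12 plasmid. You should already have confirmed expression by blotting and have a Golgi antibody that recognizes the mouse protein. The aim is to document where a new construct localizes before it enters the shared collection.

1. Gently rinse live cells twice in cold buffer (110 mM potassium acetate, 2 mM magnesium acetate, 20 mM HEPES, pH 7.2). Withhold fixative, which traps cytosolic Rab12 and obscures the Golgi regardless of tag position.
2. Add 40 µg/mL digitonin in buffer for 5 minutes on ice. This essential step opens the plasma membrane so soluble protein escapes.
3. Rinse, soak for 5 minutes in 5× buffer, and rinse in 1× to finish the washout. Use 1× throughout if signal is lost, because salt can dislodge bound protein.
4. Fix for 15 minutes in 4% paraformaldehyde to preserve what remains, then block and stain for Myc and the Golgi.
5. Verify performance with unextracted, untransfected and soluble GFP controls, because these are HeLa conditions and experience elsewhere is uneven. Raise the digitonin if cytoplasmic GFP persists, and lower it if cells detach or organelles distort.
6. Record the pattern as extraction-resistant, since protein at other sites may have washed away.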